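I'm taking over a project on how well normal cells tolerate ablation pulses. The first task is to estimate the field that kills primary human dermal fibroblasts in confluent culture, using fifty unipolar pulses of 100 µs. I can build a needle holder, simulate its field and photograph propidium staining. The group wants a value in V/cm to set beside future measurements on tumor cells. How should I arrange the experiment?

Most people would start with two matching thin needles and stain the following day. In mouse colon carcinoma monolayers, that has two drawbacks. Lethal trains at this pulse length make the thin cathode bubble heavily, adding gas that the simulation leaves out. And stained lesions peak at 2–4 hours, then either persist or contract. A contracted lesion has its edge in a stronger field, which would make my cells look more tolerant.

I can't assume fibroblasts behave identically, and results aren't consistent between labs anyway. I'll design around both effects and test for them here.

1. I'll build the holder from hollow stainless steel, with a 1.2-mm cathode and a 0.5-mm anode set 2.2 mm apart on center. That widening stops the bubbling in the carcinoma setup.
2. I'll simulate those exact dimensions at 1 V.
3. I'll treat separate wells at two voltages that leave the edge 0.3–1 mm from the anode.
4. Three hours later, I'll stain with 75 µM propidium.
5. I'll measure outward from the anode center, square to the line between the electrodes, and multiply the simulated field at the edge by my voltage. This position and these voltages are serviceable, without being proven best.

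On the first plates, I'll run my highest-charge train with both a thin and a wide cathode and watch for gas. I'll also stain separate replicates at three and 24 hours, with unpulsed controls, analyzing each geometry with its own simulation.

If the wide cathode still bubbles, I'll try a larger one or reduce the charge. If lesions keep expanding, I'll move staining later. If they contract by more than the scatter between wells, that won't tell me whether neighbors crawled in or stained cells resealed. Resealing would make my early threshold too low, so I'd confirm death with an independent viability assay.

I'll order the 1.2-mm tubing and plan on same-day staining.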